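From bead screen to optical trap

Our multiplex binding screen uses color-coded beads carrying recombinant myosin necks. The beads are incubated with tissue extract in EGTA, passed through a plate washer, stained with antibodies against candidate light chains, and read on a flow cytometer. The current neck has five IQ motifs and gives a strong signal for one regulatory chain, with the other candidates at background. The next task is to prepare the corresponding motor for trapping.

1. Rerun the screen in 1 mM calcium alongside 1 mM EGTA, including beads whose bait lacks the motifs. A plate washer selects for slow dissociation just as a pulldown does. Calmodulin may read as background despite normally filling most of the neck.

2. Express the motor with the regulatory chain and calmodulin, whatever the rerun shows. Purify with free calmodulin so that vacated sites refill.

3. Before trapping, measure gliding in EGTA while titrating each chain alone and both together. Cover roughly 0–10 µM calmodulin. A rise in speed suggests empty sites, and this test works because free protein remains present during measurement.

4. If calmodulin rescues movement and extra regulatory chain opposes it, put only calmodulin in the trap buffer, at a plateau concentration. The strongest screen hit probably competes for neighboring sites when in excess. Better bead binding in calcium is no reason to trap in calcium.

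5. Check chain ratio, complex mass and IQ-dependent recruitment in cells before calling the preparation native, since speed cannot establish that.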